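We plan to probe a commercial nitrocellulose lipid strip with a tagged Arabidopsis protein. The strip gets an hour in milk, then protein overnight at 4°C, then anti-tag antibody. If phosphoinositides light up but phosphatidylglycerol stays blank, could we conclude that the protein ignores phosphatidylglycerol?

Your strip will be coated before the probe meets its targets, and an obstructed site reads like a missing one. In electron microscopy, certain antibody fragments leave closed HIV envelope assemblies unbound, probably because neighbouring subunits cover their site.

Milk proteins may likewise cover lipid head groups, making your protein look more selective than it is. Blocking first can weaken or abolish signals on hand-spotted PVDF, but for your strips this is only a suspicion.

Before interpreting a blank, run two strips. Pre-block one, and put the other, dry, directly into fresh 5% milk in PBS-Tween already containing 1–5 µg/mL protein. Match the protein concentration, incubation time and exposure. If phosphatidylglycerol appears only on the second, keep blocking and binding together, and confirm that interaction with liposomes.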